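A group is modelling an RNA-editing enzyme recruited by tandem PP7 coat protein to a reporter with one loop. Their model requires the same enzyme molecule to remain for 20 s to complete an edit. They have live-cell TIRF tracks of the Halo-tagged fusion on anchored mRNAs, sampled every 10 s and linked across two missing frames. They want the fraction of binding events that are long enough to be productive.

Linking across two missing frames joins detections 30 s apart, whereas this coat protein may stay on a cellular loop for only seconds, whatever its affinity in vitro.

Suppose a bound molecule leaves at a constant rate 1/τ. Its survival obeys dS/dt = −S/τ, so S(t) = exp(−t/τ). For τ near 3.6 s, only about 6% remain from one frame to the next. Because the loop refills, successive detections usually show different molecules, and linked tracks measure runs of visits.

The productive fraction is exp(−20/τ). That gives about 0.4% for 3.6 s, but about 70% for an artificially linked dwell of 60 s. The fusion's own τ must therefore be measured.

Label with about 1 nM ligand, expose for 100 ms, and keep intervals at or below τ/10. Bridge minimally and check that durations look exponential. For visits exceeding the detection limit t₀, estimate τ = Σ(tᵢ − t₀)/d, summing over truncated visits too, with d counting only observed departures.

Trust those departures if the RNA persists, laser power has little effect, and a weaker loop shortens dwell.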